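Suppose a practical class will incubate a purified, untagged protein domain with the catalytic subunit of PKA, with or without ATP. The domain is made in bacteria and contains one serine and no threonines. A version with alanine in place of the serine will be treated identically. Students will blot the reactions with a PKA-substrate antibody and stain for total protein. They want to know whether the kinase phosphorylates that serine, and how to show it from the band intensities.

Begin with how the band forms. The antibody binds phosphoserine or phosphothreonine in a suitable context. Within the linear range, the background-corrected intensity is approximately S = N × Σ(w × p). Here N is the amount of protein, p is the fraction phosphorylated at each site, and w is how efficiently the antibody detects that site.

Dividing by the total-protein signal removes N and gives a ratio, R. Subtracting the no-ATP control isolates what the reaction added, so D = R(with ATP) − R(without ATP), which is proportional to Σ(w × Δp).

An alanine substitution removes one term from this sum. Whether that empties the lane depends on how many terms there are. For SIK2 overexpressed in mouse hepatocytes there are several, which is why its glucagon-induced band survives single substitutions and disappears with three or four combined. In that setting, a surviving band calls for mapping the other sites and mutating them together.

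Now count the terms for the class's domain. It has one serine, no threonines and no tag to supply any more. The sum has at most one term. For wild type, D is proportional to w × Δp at that serine, and for the mutant the predicted D is zero. The usual single-mutant comparison is therefore decisive, and there is nothing to combine.

The procedure follows directly. Set up four reactions, with wild type and mutant each incubated with and without ATP, using equal amounts of substrate and kinase. Stop them at the same time and run them on one gel. Measure the phospho-signal and total stain at the position of the domain, using unsaturated images and subtracting local background. Calculate R for each lane and D for each protein, and check on the stain that the mutant is present and intact.

If wild type gives a clear positive D and the mutant stays at background, the students should conclude that PKA phosphorylates that serine in this reaction.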